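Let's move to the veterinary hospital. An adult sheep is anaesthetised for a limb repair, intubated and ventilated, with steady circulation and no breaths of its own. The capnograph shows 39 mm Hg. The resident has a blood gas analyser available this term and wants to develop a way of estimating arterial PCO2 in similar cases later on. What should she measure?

You might say that 39 is close enough, but ordinary breaths generally underread arterial CO2. You might then blame dead space and predict that every breath must stay equally diluted. That second assumption is the one to drop.

In passive adult humans, even with non-severe ARDS, holding inspiration for ten seconds and allowing four seconds out erases the average gap. The reading actually lands one or two millimetres above arterial, with a standard deviation around three. Why? Probably because blood keeps delivering CO2 while the gas mixes, and slow regions finally get to empty.

Those numbers are provisional in people, and she must test them in sheep. With approval, and an animal that can tolerate pausing, she notes the ordinary value and draws arterial blood. She sets ten breaths a minute at one to two, oxygen unchanged, holds for ten seconds and reads the end of the first undisturbed plateau. Then she restores ventilation.

Across animals, she calculates each reading's mean difference from blood ±1.96 standard deviations. In healthy lungs, the hold may improve only bias, so a simple offset might serve equally well.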